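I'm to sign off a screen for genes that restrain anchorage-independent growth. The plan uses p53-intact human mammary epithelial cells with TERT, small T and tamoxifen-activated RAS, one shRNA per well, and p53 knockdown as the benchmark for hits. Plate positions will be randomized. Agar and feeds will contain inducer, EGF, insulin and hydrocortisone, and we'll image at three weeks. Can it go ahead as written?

What strikes me is that every candidate would be kept or dropped after a single sheltered test. Differences that depend on some pressure vanish when that pressure is left out. I remember that calmodulin-based calcium sensors can seem equivalent in plain buffer, then diverge in cells, where magnesium raises their backgrounds unequally. A good variant gets thrown away.

Our equivalent of plain buffer is the constant supply of supplements, which probably spares the cells the stress that engages p53. If controls grow freely, the benchmark will barely rise above them, and I suspect we'd lose genes that work through p53 as well.

So it isn't ready. In this line, continuous EGF, insulin and hydrocortisone can hide even the loss of p53 itself, whereas three days without them lowers control growth enough to show it. I'll pilot control and p53 shRNAs on both schedules. For the delayed arm, I'll wash the cells, omit all three from both agar layers and the overlay, induce RAS from day 0 and restore supplements on day 3. We'll screen under whichever schedule gives few control colonies and many knockdown colonies.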